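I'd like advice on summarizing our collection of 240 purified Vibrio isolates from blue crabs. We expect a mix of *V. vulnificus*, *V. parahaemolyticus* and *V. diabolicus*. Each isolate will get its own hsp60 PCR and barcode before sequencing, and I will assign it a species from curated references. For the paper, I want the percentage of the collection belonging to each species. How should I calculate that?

A simple tally is right. The trouble with hsp60 percentages arises when several species are extracted and amplified together. In cultured mixtures, *V. vulnificus* and *V. cholerae* take more than their share of reads, so estimating cell proportions calls for counted-cell controls.

Your isolates each have their own reaction and barcode, which means each counts once, however many reads it produces. Assign the species, divide the number of isolates of each by 240 and multiply by 100. Publish those figures, unadjusted, as the composition of your collection.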